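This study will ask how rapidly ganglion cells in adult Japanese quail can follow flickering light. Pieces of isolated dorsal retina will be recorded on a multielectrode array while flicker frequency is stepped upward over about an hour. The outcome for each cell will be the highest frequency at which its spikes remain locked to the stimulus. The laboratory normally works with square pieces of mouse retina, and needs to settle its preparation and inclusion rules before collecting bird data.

A loss of responses late in the series could be mistaken for a frequency limit. In young chick retina, corners tend to start spreading depression, which can suppress a small piece within a minute or two, and minor injury triggers such waves in birds. We will assume quail is similarly fragile and check the chick method in our first preparations. That method is workable, though rounding alone is not known to improve recordings.

Preparation will proceed as follows.

1. Under infrared light, we will halve the eye and remove the vitreous in oxygenated Ringer containing 0.4 mM MgSO4 on top of the base 2 mM.
2. We will take a roughly 4 × 4 mm dorsal slab, clear of the pecten, optic disc and area centralis, and flatten it on filter paper, ganglion cells down, blotting briefly from beneath.
3. After peeling off the sclera, choroid and pigment epithelium, we will resubmerge and free the retina.
4. We will cut a fold-free piece 2–3 mm wide, round all corners, and sketch its orientation without notching it.
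5. We will transfer it by spoon and remove forceps damage in the chamber.
6. We will brush it onto the array, ganglion cells down, wick away the fluid, and add Ringer the moment it meets air. It will have about 30 minutes to attach, with perfusion in normal Ringer at 37 °C.

We will watch for an advancing milky front and repeat a reference flash between frequencies. Should waves keep appearing, we will cut square and rounded pieces from the same eyes and map forceps contacts and wave origins. Origins at untouched corners would implicate shape or cutting, and origins at forceps marks would implicate handling.

A cell's failure to follow flicker will count as its limit only when the surrounding flash responses are stable.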